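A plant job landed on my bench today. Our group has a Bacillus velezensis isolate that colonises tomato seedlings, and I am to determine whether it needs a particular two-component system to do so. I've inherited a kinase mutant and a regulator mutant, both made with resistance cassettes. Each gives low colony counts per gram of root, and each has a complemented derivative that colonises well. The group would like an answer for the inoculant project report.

What would this bacterium do with no system at all? None of my strains tells me. Without its regulator, the kinase might phosphorylate something else. Without its kinase, the regulator might be activated by another donor and never reset. Both could colonise badly even if the intact pair contributes nothing, and complementation would fix both by ending the imbalance. The answer has to come from a double deletion.

1. I'll build the double and remake the singles, all unmarked and in frame, with no functional domains left. Those cassettes could be altering nearby transcription.

2. Each single gets its missing gene back and the double gets both, at close to native expression. The wild type and all three mutants get empty-vector controls.

3. I'll fix the smallest drop in log colony count that matters before inoculating one batch of seedlings with the whole panel. Then I'll estimate how the double differs from the wild type and from each single.

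4. If the double colonises poorly and the two genes rescue it, I'll call the system necessary for normal colonisation. If the confidence interval against wild type excludes my chosen drop, I'll call it dispensable here. Root counts are noisy, and an interval covering both zero and that drop means I need more plants.

5. If only the singles fail, I'll put each gene alone into the double. A returning defect would implicate that protein, and a version with its phosphorylation site mutated would test whether phosphotransfer is involved. I'll also measure transcripts of the remaining partner and the neighbouring genes.

6. Any expression profiling will take its candidate regulon from the double versus the wild type, with changes peculiar to the singles marked as suspect.

There is too little evidence to predict which outcome I'll get. Even a normal double would leave room for redundancy or a role in field soil. For now, the report can say only that losing either gene reduces colonisation.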